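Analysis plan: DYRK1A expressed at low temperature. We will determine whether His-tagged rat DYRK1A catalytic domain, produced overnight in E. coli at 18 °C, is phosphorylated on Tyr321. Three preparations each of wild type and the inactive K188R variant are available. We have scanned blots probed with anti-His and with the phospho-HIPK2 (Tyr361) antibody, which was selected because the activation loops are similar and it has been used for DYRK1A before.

Labeling a wild-type-only band "phospho-Tyr321" would overstate the evidence. K188R eliminates all autophosphorylation, and this antibody also recognizes bacterially expressed DYRK1A-Y321F, despite the loop similarity and prior use. How much wild-type signal comes from other sites is unknown.

We will therefore report such a band as tyrosine autophosphorylation at unidentified residues. To assign Tyr321, we will express Y321F in parallel and require an antibody that loses its signal while general phosphotyrosine staining persists. Failing that, we will use tandem mass spectrometry. We will not subtract Y321F signal, because the mutation can alter activity.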